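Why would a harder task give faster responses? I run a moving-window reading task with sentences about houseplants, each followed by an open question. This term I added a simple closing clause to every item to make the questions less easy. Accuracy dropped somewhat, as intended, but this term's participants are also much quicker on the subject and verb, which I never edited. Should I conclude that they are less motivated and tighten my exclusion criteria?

Don't exclude anyone on that basis. Your edit alone could produce this pattern. In a moving window, extending a sentence can take something like a quarter off the time spent on its untouched words. People need not slow down just because remembering gets harder, and words ahead of the new clause are not protected.

Most importantly, stop using last term as the baseline. Any conditions you compare for another purpose need the same total word count.

To find out whether the clause is responsible, randomly allocate new participants to the two versions, with identical fillers, question types and session lengths in trials. For the common words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), plus supported slopes. With trial standardized and short/long coded −0.5/+0.5, convert the length coefficient to a percentage using 100 × (exp(b) − 1). Repeat without the formerly final word. This check is worthwhile because the existing evidence is incidental and comes from one language.

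As for motivation, model accuracy over trials with a logistic mixed model. Speeding up with improving recall suggests learning, whereas speeding up with deteriorating recall suggests disengagement.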